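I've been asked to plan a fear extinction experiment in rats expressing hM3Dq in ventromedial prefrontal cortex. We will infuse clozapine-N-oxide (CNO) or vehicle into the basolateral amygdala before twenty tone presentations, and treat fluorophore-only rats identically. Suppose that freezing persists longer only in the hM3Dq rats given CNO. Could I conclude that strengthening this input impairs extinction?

Off-target drug action wouldn't explain it, since the fluorophore-only rats get CNO too.

My difficulty is with "strengthening". I would be borrowing a tool's reputation from one part of the cell and applying it to another. A receptor acts through whatever machinery lies nearby, so its effect can change sign with location.

Here the reputation comes from cell bodies, while the drug reaches terminals. If transmission fell, prolonged freezing might mean that this input supports extinction, the reverse of my conclusion.

At this very synapse, terminal hM3Dq can reduce evoked currents by about a third in slices. The cause is unknown, the evidence is thin, and other labs' results are mixed, so I can't assume inhibition in the animal either. I need to measure the direction first. I'll co-express channelrhodopsin, wait six weeks, and record light-evoked currents in amygdala slices lacking prefrontal cell bodies. After five stable minutes I'll add 10 μM CNO, doing the same in channelrhodopsin-only controls. I'll run the behavior as an activation experiment only if currents grow with hM3Dq and hold steady without it.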